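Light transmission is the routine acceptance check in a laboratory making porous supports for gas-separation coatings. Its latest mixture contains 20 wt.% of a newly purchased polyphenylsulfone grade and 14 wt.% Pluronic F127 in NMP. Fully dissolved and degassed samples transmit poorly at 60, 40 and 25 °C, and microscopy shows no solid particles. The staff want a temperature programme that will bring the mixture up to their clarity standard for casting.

The natural first move is to extend the measurements to higher temperatures. Consider, though, how the readings arise.

Droplets of a second phase scatter light, so transmission stays low wherever additive content exceeds the miscibility limit. At this polymer concentration and 25 °C, the expected excess is about 14 − 10 = 4 percentage points. Heating promotes demixing, leaving such mixtures two-phase from 20 °C to about 200 °C. All three readings therefore probably lie above the boundary, and mixing requires cooling. Since droplets return slowly, clarity gained through chilling can persist long enough for room-temperature casting.

The programme follows from this. Finish heating, gently remix, and hold sealed at about −16 °C, provisionally overnight, even if a gel forms. Return passively to 20–25 °C. Confirm high transmission and lump-free flow, chilling longer if necessary, then cast promptly without heat.

The boundary is approximate and may shift with grade. First check sealed aliquots above and below ambient, including one chilled and returned, and follow that sample's transmission to set the casting deadline.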